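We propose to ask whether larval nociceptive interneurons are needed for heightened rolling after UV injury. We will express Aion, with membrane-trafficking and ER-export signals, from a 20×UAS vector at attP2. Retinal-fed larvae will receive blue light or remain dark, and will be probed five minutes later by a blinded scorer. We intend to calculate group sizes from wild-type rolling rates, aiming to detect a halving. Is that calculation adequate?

Blue light itself repels larvae, but it will be off well before probing, so that is not my main concern. Your calculation assumes that a tool built for efficient delivery, and also expressed strongly, does nothing until switched on. Better delivery lowers the amount needed, and the surplus can disturb the function under study. Here the unilluminated larvae would probably roll less than wild type, leaving a smaller response to halve. You would test too few animals and might dismiss neurons that matter.

Trafficking-enhanced Aion needs less expression than its parent. In these interneurons, 20×UAS impairs nociception before any activating light, for unknown reasons, while 5×UAS is enough to silence. Build the line in pUAST-attB at attP2. Confirm that dark-reared, retinal-fed larvae roll like parental and no-retinal controls, then calculate group sizes from that line's own rolling rate after injury.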